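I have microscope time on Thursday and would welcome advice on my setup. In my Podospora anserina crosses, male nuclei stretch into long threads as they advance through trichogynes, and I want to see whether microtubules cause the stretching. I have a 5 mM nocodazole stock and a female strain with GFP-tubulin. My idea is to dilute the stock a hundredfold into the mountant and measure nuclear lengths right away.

Change the stock before Thursday. Your dilution gives 50 µM, but Podospora bundles can tolerate 175 µM and might keep stretching nuclei. Immediate disassembly needs around 350 µM, which from your tube means 7% DMSO. Prepare 33 mM instead, and use 10.5 µL per final mL, with 1.1% DMSO in controls.

Experience varies between labs, so verify the dose first. Mount your GFP females in approximately doubling concentrations from 30 to 350 µM, and measure nuclei at the lowest one that empties trichogynes of bundles by the time you normally start imaging.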